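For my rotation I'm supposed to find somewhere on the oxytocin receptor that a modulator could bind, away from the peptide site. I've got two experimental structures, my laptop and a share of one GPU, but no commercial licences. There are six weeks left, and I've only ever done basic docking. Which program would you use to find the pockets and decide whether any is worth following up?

I'd use FTMap, with its companion FTSite. Both are web servers, free for academic use, and FTMap shows whether a pocket has binding hot spots as well as a suitable shape.

1. In week one, strip both structures of ligands, waters, lipids, fusion partners and G protein. Rebuild missing side chains, check for engineered mutations, and get the membrane boundaries from OPM.
2. In week two, map both with each server and run fpocket as a cross-check. The peptide site will probably dominate, so also rerun FTMap with it masked.
3. In week three, shortlist interior and intracellular pockets that rank in the top three in either server's unmasked results, for either structure. Don't require the 16 probe clusters used for soluble proteins, since real GPCR modulator sites often get fewer, probably because other pockets compete for probes. Before dropping a pocket, try summing hot spots within about 5 Å in the same cavity and reranking. Discard cavities created by missing loops, and compare the rest with known GPCR modulator sites. A high rank only makes a pocket a candidate.
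4. In weeks four and five, test your best one or two against GPCRdb models in different activation states. A pocket present in only one state can still suit a modulator.
5. In week six, write up the evidence and suggest lining residues to mutate.

Neither server models the membrane, so inspect lipid-facing grooves even if they score poorly, especially the cholesterol site between helices 4 and 5.

If nothing convincing appears, try MDpocket on existing GPCRmd trajectories, if your receptor is covered. I'd only start your own membrane simulations with experienced help. Docking scores alone won't establish that a pocket is worth pursuing.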